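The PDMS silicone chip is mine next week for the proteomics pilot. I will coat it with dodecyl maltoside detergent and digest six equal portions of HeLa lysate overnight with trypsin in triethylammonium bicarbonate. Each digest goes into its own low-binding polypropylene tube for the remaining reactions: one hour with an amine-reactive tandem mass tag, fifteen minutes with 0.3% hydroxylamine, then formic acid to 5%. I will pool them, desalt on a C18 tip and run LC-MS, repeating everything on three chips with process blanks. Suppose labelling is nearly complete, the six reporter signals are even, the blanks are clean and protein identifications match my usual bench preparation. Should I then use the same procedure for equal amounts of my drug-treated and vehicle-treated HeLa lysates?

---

PDMS is hydrophobic, so it can adsorb proteins and soak up small organic molecules. Protein loss is what the dodecyl maltoside coating limits, and identifications matching the bench preparation across three chips would show that recovery is adequate. Loss of tag or quencher into the silicone cannot arise, because those reactions happen in polypropylene. Absorption of residual drug should not matter either, since the cells will have responded before they were lysed.

Six identical portions could conceal cross-labelling after pooling, because a peptide carrying the wrong tag would still give even reporters. I therefore need to check whether active tag could reach the pool. Hydroxylamine at 0.3% is about 3 grams per litre, or roughly 90 millimolar, and it attacks the tag's activated ester rapidly at this buffer's mildly alkaline pH. After an hour of labelling and hydrolysis, fifteen minutes should consume what remains. Formic acid then protonates the peptide amines, making them unreactive. All this happens in separate tubes, so I see no credible route to appreciable cross-labelling. Clean process blanks would also argue against stray peptide moving around during handling.

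Next I wonder about interference from the other reagents. Triethylammonium bicarbonate has no primary amine to compete for the tag, and dodecyl maltoside is non-ionic, tolerated by trypsin and elutes late from C18. Acidification releases carbon dioxide from the buffer, but in tubes there are no channels for bubbles to block. Serious interference from detergent or leached silicone would show up as poor labelling or fewer identifications.

That leaves the change of sample. Treated and vehicle lysates have essentially the same matrix as the pilot, and equal protein amounts preserve the ratios of trypsin, tag and surface area to protein. Shifts in individual proteins will barely alter those demands.

Given the pilot results described, I would use the same procedure for the drug and vehicle comparison, with good confidence that it will transfer.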